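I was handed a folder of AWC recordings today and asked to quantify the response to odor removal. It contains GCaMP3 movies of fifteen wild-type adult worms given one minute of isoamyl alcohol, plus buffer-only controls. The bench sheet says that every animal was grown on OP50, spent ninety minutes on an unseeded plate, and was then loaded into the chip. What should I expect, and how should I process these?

I should expect the usual rise and analyze it normally. I would predict a flat average for adults imaged straight from food, since feeding can shut this response off. These worms had ninety minutes without bacteria, so that concern does not apply. Labs differ on the feeding effect anyway, and I would check it with a fed-versus-starved comparison if we ever dropped that step. For this folder, I will compute (F − F₀)/F₀ from a fixed baseline, plot each post-removal peak with the mean, and compare them with the buffer controls.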